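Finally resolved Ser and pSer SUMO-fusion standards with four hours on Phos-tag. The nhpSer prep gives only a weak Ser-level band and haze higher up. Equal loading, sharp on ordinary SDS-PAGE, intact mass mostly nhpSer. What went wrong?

Probably the run was too long, and nothing went wrong with the prep. On Phos-tag, nhpSer protein can run far above pSer and turn diffuse in the time needed to separate pSer from Ser. The haze is most likely your nhpSer protein, and the weak Ser-level band is the unmodified minority.

Repeat with all three proteins, starting at 100 to 120 minutes at 25 mA on an 8% gel. The spacing may vary with protein and gel, so choose the shortest run giving a compact, well-separated upper band. Let Ser and pSer co-migrate, and keep the four-hour gel for telling those two apart.

If the haze persists, run nhpSer alone, pSer alone and a mixture. If pSer stays sharp in the mixture, suspect the first cause below, and if it smears too, suspect the second.

1. The gel conditions are spreading the band. Try fresh gels with half and twice your Phos-tag concentration, run cool. If neither helps, switch from manganese to neutral zinc Bis-Tris gels, if you haven't already.

2. The sample carries EDTA, phosphate or excess salt. Exchange all three proteins into the same dilute Tris buffer, and keep prestained markers away from them.

3. If this was a blot, the shifted protein may also have transferred poorly. Use Coomassie on 1 to 2 µg instead.

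Don't estimate incorporation from the haze. Use upper / (upper + lower) once the band is compact, or compare the Ser-level band with Ser standard at 5, 10, 25 and 50% of the same load to estimate the unmodified fraction. Since intact mass can miss the 2 Da difference from pSer, confirm that the mass survives lambda phosphatase, then use the prep.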